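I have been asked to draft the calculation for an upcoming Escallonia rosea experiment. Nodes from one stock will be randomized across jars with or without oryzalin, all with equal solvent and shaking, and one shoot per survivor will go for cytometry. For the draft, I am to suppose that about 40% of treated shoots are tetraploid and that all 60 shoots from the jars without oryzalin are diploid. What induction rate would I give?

I would worry about the raw percentage if doubling without the drug could explain much of it, and this species can give a few polyploids after shaking with solvent alone. Here, though, I am assuming 60 randomized, identically handled controls with no polyploid among them. That puts the background probably below 5%, far short of 40%, so no meaningful adjustment is needed.

I will divide tetraploids by treated shoots tested, as usual, and present about 40% with its confidence interval and the control count beside it.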